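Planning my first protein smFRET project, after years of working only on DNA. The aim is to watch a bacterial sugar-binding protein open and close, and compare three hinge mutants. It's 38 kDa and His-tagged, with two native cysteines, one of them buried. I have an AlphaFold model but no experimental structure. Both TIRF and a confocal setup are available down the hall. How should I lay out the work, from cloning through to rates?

I'd make a double-cysteine reporter, validate it on the confocal, then measure rates by TIRF. Get one pair working before adding hinge mutations, and allow roughly six months.

1. Model both states. AlphaFold often gives the closed form, so use open and closed homolog structures too. Choose three pairs of exposed, nonconserved sites across the lobes, aiming for about 4 to 5 nm closed and at least 1 nm more open.
2. Replace the exposed cysteine with serine, after checking that the two aren't a disulfide. Keep the buried one if that background barely labels. Omit any signal peptide and add an AviTag for immobilization.
3. Purify by nickel and size exclusion. These proteins often carry sugar from the cells, so unfold in 6 M guanidine on the column, wash and refold if the apo protein looks closed.
4. Reduce with DTT, desalt, and immediately label about 50 µM protein at pH 7.0 to 7.4 with a fivefold excess each of donor and acceptor maleimide, overnight at 4 °C. Alexa 555 and 647 are a reasonable start. Remove free dye by size exclusion.
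5. Titrate sugar on the confocal at 50 to 100 pM, using alternating excitation to select donor-acceptor molecules. Look for a midpoint near the unmodified protein's Kd by ITC, and anisotropies below about 0.2.
6. Immobilize on PEG-biotin surfaces with Trolox and PCA/PCD. Avoid glucose oxidase scavenging, since your protein may bind the glucose. Record at 10 to 50 ms, at several sugar concentrations around Kd.
7. Fit a few hundred traces per condition with a hidden Markov model. For induced fit, closing accelerates with sugar while opening stays constant. Compare mutants using three independent preps each.

If dwells last only a few frames, switch to confocal photon-by-photon analysis. The main surprise after DNA is sticking, so use low-binding tubes and 0.1 mg/mL BSA, and dilute just before measuring.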